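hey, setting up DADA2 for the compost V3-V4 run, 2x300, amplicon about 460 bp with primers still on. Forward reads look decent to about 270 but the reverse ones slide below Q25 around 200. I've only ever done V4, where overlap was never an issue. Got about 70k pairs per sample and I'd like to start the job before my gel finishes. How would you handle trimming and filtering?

I'd start with truncLen=c(275,215). Cutting at 270 and 200 leaves only 10 bases of overlap on a 460 bp amplicon, and mergePairs needs 12 by default. Keeping 490 in total gives about 30, enough for the slightly longer V3-V4 variants too, and DADA2 copes well with a short stretch below Q25.

Assuming 341F/805R primers right at the start of the reads, use filterAndTrim(fnFs, filtFs, fnRs, filtRs, trimLeft=c(17,21), truncLen=c(275,215), maxEE=c(2,5), truncQ=2, maxN=0, rm.phix=TRUE, multithread=TRUE). Change trimLeft if your primer lengths differ. The looser reverse maxEE stops those tails costing you too many pairs, and trimLeft costs no overlap because truncLen counts from the original read start.

If your primers have variable-length spacers, remove them with cutadapt using --discard-untrimmed, drop trimLeft, and use about truncLen=c(258,194). Reads shorter than truncLen get discarded, so check the trimmed lengths.

While the gel runs, put three or four samples through to chimera removal and track the counts. Roughly 60 to 80% passing the filter and 80% of those merging would be fine. If filtering is the big loss, relax maxEE to c(3,6). If merging is, add 5 to 10 bases to each read, though diverse compost also loses pairs when rare variants are denoised in only one direction, which pool="pseudo" can help with. Losing more than about a quarter of reads as chimeras usually means leftover primer.

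Also look at table(nchar(getSequences(seqtab))). You should see clusters around 400 to 410 and 420 to 430 bp. If the longer one is missing, you're short of overlap and selectively losing taxa, including Bacillus and its relatives, which matter in compost. If both are there, launch the full set with the same settings.

Should the reverse reads prove hopeless, forward reads alone truncated at 270 still give a decent genus-level profile. With 70k pairs, though, keeping even half is plenty for most community comparisons.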